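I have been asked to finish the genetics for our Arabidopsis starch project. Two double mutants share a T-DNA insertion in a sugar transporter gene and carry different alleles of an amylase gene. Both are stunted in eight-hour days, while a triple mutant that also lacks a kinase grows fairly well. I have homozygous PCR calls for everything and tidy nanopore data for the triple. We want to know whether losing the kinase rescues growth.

Rescue assumes that the kinase is the only relevant difference, and the triple's reads cannot tell me what the doubles inherited. Our transporter stock could contain chromosomes with and without a big rearrangement beside the T-DNA. My gels would look the same, and long-day propagation might reveal nothing. Even the agreement between the doubles could come from a shared rearrangement.

So my priority is long reads from both doubles, grown from the assay seed lots, with each founder plant noted. I will assemble the locus line by line and divide local coverage by the genome median across several hundred kilobases each way. A block near 2 instead of 1 would mean a homozygous duplication, and 1.5 a heterozygous one. Split reads would locate its ends, letting me design a breakpoint PCR and see whether stunting follows it in a segregating family.

I will also sow the transporter stock in eight-hour days and score each plant for distinct size classes. Before I write "rescue", I want the contrast reproduced with an independent transporter allele.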